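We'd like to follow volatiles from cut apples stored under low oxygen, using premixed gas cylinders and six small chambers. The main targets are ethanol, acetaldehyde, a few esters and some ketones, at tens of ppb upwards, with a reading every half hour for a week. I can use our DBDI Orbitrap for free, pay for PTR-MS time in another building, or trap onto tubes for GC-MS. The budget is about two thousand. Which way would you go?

I'd spend the money on PTR-MS, keeping a few hundred for GC-MS identification. It measures ethanol and acetaldehyde well at your levels and copes with changing oxygen. On the DBDI, their ions at m/z 47 and 45 fall below many Orbitraps' mass range, and response shifts with oxygen, humidity and competing volatiles. Tubes alone would mean about 2,000 samples.

Get a quote first, asking for an unattended weekly rate, since hourly charging could sink the budget. Then I'd run it this way:

1. Put the chambers beside the instrument, at controlled temperature, with matched fruit weights. Flush each continuously with 100 to 200 mL/min of humidified premix, enough to exceed the inlet draw, and vent the excess.

2. Use an automated valve to sample each chamber for four minutes, leaving six for a gas blank. Discard the first minute or two after switching, and keep the PFA lines at about 60 °C.

3. Calibrate in each gas mixture at the working humidity. Carbon dioxide contributes at nominal m/z 45, so choose a TOF instrument if available.

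4. Provide for dilution, because fermenting apples can produce enough ethanol to deplete the reagent ions. Watch the m/z 21 signal for this.

5. Take about a dozen tubes across the week to assign the esters and ketones, since isomers and ester fragments overlap. Tenax suits most of these, but retains ethanol and acetaldehyde poorly.

Rehearse the plumbing for a day before paid time starts, and check your gas supply, as six chambers at 150 mL/min use about 9,000 litres a week.

If a full week is unaffordable, buy the first two or three days, then continue with daily headspace GC samples. The free DBDI becomes the better choice if ester and ketone trends are enough. In that case, dilute every chamber into a large, constant flow of humidified air, add an internal standard, and measure ethanol and acetaldehyde separately by headspace GC.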